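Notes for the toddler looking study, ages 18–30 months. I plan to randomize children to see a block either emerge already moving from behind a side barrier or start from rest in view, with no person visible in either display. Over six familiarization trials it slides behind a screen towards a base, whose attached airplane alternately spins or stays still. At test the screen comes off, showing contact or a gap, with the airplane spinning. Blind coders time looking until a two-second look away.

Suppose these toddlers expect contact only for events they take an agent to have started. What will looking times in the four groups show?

The block that starts from rest appears self-propelled, so toddlers might treat it as an agent in its own right. If they did, they could expect contact in both conditions. That would require starting alone to be enough, though, and this block has no face, changes of course or responsive behaviour. It simply repeats one slide, which is weak evidence of agency. The block that enters already moving has a hidden starting point, and children this age can readily attribute its motion to someone behind the barrier. The manipulation should therefore separate the conditions as intended.

The prediction is an interaction between motion onset and test display. Children who saw the block emerge moving should look longer at the gap than at contact, because the airplane is spinning without the touch they expected. Children who saw it start from rest should look about equally long at gap and contact. The airplane spins in all four groups, so its appeal cannot produce this pattern. The key test is whether the gap-minus-contact difference is larger in the already-moving condition.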